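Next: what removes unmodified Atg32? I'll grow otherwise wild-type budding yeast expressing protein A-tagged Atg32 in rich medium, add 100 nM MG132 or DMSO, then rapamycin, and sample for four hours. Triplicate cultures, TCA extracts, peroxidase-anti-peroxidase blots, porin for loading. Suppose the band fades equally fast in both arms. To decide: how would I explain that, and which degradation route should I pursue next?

Before we interpret matching decay curves, we need to ask whether the proteasome was ever inhibited. Wild-type yeast takes up MG132 poorly and exports it through pumps such as Pdr5. Even sensitised strains usually need roughly 50 to 100 µM. Our 100 nM is 500 to 1,000 times lower, in cells with working pumps. To stabilise Atg32 we would need to block much of the proteasome's activity, and here we should expect almost no inhibition.

So the likeliest explanation is that both arms have fully active proteasomes. We would see the same result whether or not they degrade Atg32, which gives us no reason to favour the vacuole or a mitochondrial protease.

We should therefore test the proteasome properly next. Let's use pdr5Δ cells with 50 to 100 µM MG132, added about 30 minutes before rapamycin, alongside matched DMSO. We confirm inhibition by accumulation of ubiquitin conjugates and stabilisation of a known short-lived substrate. A conditional proteasome mutant such as pre1-1 pre2-2 provides an independent check. If the unmodified band still fades at the same rate under verified inhibition, we move to pep4Δ for the vacuole and yme1Δ for mitochondrial proteolysis.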